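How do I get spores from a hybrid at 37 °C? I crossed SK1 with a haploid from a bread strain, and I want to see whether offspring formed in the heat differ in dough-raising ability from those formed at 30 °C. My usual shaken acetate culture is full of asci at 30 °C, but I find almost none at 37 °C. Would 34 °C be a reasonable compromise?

Try acetate agar at 37 °C before you compromise. Close to a strain's heat limit, changing from liquid to plates can turn scarce asci into a majority.

Grow three or more colonies separately overnight in 5 mL YPD at 30 °C. Pellet gently for two minutes, take up in 450 µL sterile water, and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Leave them for ten days. Make your 30 °C offspring on plates as well, or the two groups will differ in more than heat.

Scrape a quarter lawn into 1 mL water. Within three days, count at least 200 cells twice and divide asci by asci plus unsporulated cells. Record complete tetrads separately, and dissect about 24 per condition for viability.

Your prospects are reasonable, since SK1 hybrids often sporulate at 37 °C, whereas many pure backgrounds fail even on agar. Nothing guarantees it for your cross, so keep a flask alongside and use whichever gives more tetrads.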